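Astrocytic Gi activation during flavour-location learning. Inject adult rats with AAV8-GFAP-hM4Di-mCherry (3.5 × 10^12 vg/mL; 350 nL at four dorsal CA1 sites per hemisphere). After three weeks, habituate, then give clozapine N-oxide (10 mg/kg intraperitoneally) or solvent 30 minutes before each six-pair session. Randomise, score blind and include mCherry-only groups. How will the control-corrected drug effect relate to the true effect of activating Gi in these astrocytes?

The corrected effect should approximate the effect of activating Gi in the transduced astrocytes. It is calculated as the CNO-minus-solvent difference in hM4Di rats, less the same difference in mCherry-only rats.

The main worry is that 10 mg/kg is a substantial dose, and rats convert some CNO to clozapine, which can alter activity, motivation and learning through native receptors. To bias the estimate, those actions would have to differ appreciably between the two virus groups. Both receive the same dose on the same schedule, so the subtraction should remove them, unless the drug alone drives performance to chance, which the controls would reveal. Clozapine acting on hM4Di simply contributes to the intended activation. Surgery, viral exposure and injection stress are also shared, while three weeks allows expression and the 30-minute interval puts training within the drug's active period.

With astrocytic expression confirmed in the usual histology, the straightforward reading holds. Expect an estimate near the true effect of this manipulation, within sampling error.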